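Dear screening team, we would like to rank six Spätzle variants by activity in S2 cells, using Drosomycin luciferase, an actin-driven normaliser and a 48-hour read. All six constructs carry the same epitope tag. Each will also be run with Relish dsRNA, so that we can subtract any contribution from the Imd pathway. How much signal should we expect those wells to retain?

Your subtraction treats everything lost after one perturbation as the work of one process. Cells reuse their components, so a perturbation often disables a second process and inflates the estimate for the first. In the protein TDP43, for example, replacing the aromatic residues of its disordered segments stops droplet formation and impairs splicing. Droplets look necessary, but two of those residues support splicing separately.

Your Relish wells could likewise lose Toll output along with Imd signalling. You would then subtract genuine activity, and your best variants would appear to work mostly through the wrong pathway.

Be prepared for readings near the uninduced level. Spätzle's induction of this reporter in S2 cells can depend on Relish as well as Dorsal, even when PGRP-LC, Imd, Tab2 and Kenny are unnecessary. Not every laboratory finds this, so please check with wild-type Spätzle first, comparing Relish, MyD88 and Imd dsRNAs against induced and uninduced GFP controls. MyD88 knockdown should remove induction, and Imd knockdown should preserve it. Confirm that the Imd dsRNA suppresses an Attacin A reporter stimulated for four hours with heat-killed E. coli, then use it in place of Relish for all six variants.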